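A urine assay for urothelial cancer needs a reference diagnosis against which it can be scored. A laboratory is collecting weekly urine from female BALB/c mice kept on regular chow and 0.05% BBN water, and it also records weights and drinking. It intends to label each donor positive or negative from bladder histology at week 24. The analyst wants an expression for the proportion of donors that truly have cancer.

Urine passes the renal pelves, ureters, and bladder, so a tumor at any of these sites can contribute signal. In these females, upper tract carcinoma affects almost nine tenths of evaluable animals by weeks 17–20, and bladder cancer a fifth or less. Bladder labels would therefore turn many correct detections into false positives. Section both kidneys and entire ureters too.

Let L and R count mice with left and right upper tract cancer, and B those with both. Adding L and R counts bilateral cases twice, so the case count is C = L + R − B. Among E examined mice, incidence is C/E. Score the bladder separately, and call a donor positive if any site has cancer.

Now let U mice die unexamined. Between none and all were cases, so upper tract incidence lies between C/(E + U) and (C + U)/(E + U). These losses are unlikely to be random, because invasive upper tract cancer is their likeliest cause. Shrink U by monitoring from the first month, finishing near week 17, and examining every casualty. Confirm that wasting donors had invasion and drank normally.

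The expected rates are tentative and depend on diet, so fix the chow and run a pilot.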